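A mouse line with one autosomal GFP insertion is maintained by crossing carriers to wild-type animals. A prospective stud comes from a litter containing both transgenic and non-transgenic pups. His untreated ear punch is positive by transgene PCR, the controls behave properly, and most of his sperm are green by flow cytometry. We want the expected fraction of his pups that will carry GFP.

A hasty carrier call would mistake a sibling's DNA for the male's own if the two had shared fetal circulation, as marmosets do. Let f be the sibling-derived fraction of sampled cells, and let g and s be transgene copies per cell in the male and his sibling. The biopsy averages (1 − f)g + fs copies, which can be positive when g = 0.

Mouse littermates have separate circulations, so f = 0 and the ear result reflects g alone. Accept it. Meiosis sends his single insertion into half his sperm, so expect 50% carrier pups.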